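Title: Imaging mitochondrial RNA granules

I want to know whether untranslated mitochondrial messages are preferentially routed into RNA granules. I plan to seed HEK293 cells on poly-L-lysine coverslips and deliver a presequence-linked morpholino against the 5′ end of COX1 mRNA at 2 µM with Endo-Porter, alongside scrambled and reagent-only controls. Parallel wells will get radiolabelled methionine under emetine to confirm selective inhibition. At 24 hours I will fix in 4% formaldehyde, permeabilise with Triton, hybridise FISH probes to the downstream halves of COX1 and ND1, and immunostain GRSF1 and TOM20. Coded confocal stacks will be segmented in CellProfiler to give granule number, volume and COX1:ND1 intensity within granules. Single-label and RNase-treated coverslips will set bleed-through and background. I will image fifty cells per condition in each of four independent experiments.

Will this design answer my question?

Imagine that COX1 synthesis falls selectively, the scrambled control is quiet, and the COX1:ND1 ratio inside granules rises. Several worries would then be manageable. Delivery into mitochondria is difficult, but your radiolabelling tests it directly. The morpholino should not compete with probes against the downstream half of the message. Bleed-through and hybridisation to mitochondrial DNA should show up on the single-label and RNase-treated coverslips.

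None of those checks tells you whether the amount of COX1 RNA has changed throughout the mitochondrion. Blocking ribosome loading could stabilise the message or hasten its decay, and removing ribosomes could improve probe access. If COX1 signal doubled everywhere, your granule ratio would double without any routing. Conversely, degradation could conceal real recruitment. ND1 cannot correct for a change specific to COX1, and granule number and volume do not help. This is a substantial risk, particularly because granules are near or below confocal resolution, so each segmented spot includes surrounding matrix.

A second problem is that your untranslated message also carries an artificial duplex and possibly a residual targeting peptide. That complex might be retained in granules because it is sticky or obstructs RNA handling, regardless of translation. The scrambled morpholino binds no message, so it cannot reveal this. I consider it less likely than an abundance change, but it would produce exactly the result you hope to see.

I am fairly confident that the design as written risks a misleading answer, and I would make two changes. First, use your TOM20 mask to measure each transcript inside granules relative to the remaining mitochondrial volume of the same cell, then compare that enrichment between COX1 and ND1 across treatments. Second, add a presequence-linked morpholino that binds COX1 away from both the start region and the FISH probes, and that leaves translation intact in your labelling assay. Enrichment seen only with the blocking morpholino would support preferential accumulation of untranslated COX1.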